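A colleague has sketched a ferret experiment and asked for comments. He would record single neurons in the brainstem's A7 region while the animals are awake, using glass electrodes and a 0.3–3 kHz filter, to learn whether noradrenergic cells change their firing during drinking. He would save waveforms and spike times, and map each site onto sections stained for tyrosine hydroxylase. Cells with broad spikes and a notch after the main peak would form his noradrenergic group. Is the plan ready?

The selection rule needs work. In rat A7, most putative noradrenergic neurons have no notch, and their spike widths overlap those of ordinary cells. What distinguishes them is a trough that comes disproportionately late for the length of the first phase. This is not established in ferrets, but if it carries over, his rule would discard most of the cells he wants. He should choose his criterion as follows.

First, he should filter every spike the same way, average within each cell, and turn the main peak upward. From a consistently defined onset, he should time the baseline crossing after the peak (D2) and the trough that follows (D3). Ordinary rat spikes give D3/D2 near 1.5, so a very different value should send him back to his landmarks and filter.

Next, with the waveforms hidden, he should mark cells that fire regularly at about 1 Hz in waking and lie among neurons stained for tyrosine hydroxylase, an enzyme of noradrenaline synthesis. He should then find those cells on histograms of D3 and D3/D2. If the ratio isolates them better, he should adopt it. If D3 does equally well, width will serve. If neither works, he should use histology and firing, or label individual cells.

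Any cut belongs in a gap in his own histogram, chosen before he sees the drinking responses. The rat value of about 1.7 is only a reference, and no gap means no split. Cells that pass must still lie among stained neurons, since other cell types can have late troughs.

Reading this, he might ask, "Do we actually know what holds the trough back?"

The cause is unsettled. The ion channels of noradrenergic cells are one possible explanation, but the comparison works without knowing. He should drop the notch requirement and let the ferret histograms decide between width and ratio.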